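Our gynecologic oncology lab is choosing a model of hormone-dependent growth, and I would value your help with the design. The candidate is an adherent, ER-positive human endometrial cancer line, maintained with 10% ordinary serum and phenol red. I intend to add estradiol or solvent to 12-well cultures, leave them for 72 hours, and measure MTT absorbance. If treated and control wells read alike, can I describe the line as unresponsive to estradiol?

That result alone would not justify the description. ER-positive breast cancer lines in ordinary serum release something into unchanged medium that raises their baseline growth and hides much of their response to estradiol. Replacing all the medium and treatment daily increases the response, while re-dosing into old medium does not. Whether endometrial cells do the same is unsettled, so treat it as a real possibility and let one experiment choose your protocol.

1. Seed 12-well plates at about 10,000 cells/mL. Allow for three arms, each with at least triplicate estradiol and solvent wells.
2. After one day, completely replace the medium and add about 1.1 nM estradiol or matched solvent. Give two arms your usual medium. Give the third stripped serum in phenol red-free medium, which reduces background estrogen and serves as the positive control.
3. Leave the first ordinary-serum arm unchanged for the rest of the assay.
4. In the second, remove all the medium at 24 and 48 hours and refill with fresh medium and treatment. Do this for the solvent wells too, since replacement slows control growth in breast cancer cells and mismatched handling would distort the ratio.
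5. Count cells at 72 hours. If you also run MTT on duplicate plates, check it against these counts, because it reports metabolism.
6. For each arm, divide the mean estradiol count by that arm's mean solvent count.

A line that shares the breast cells' behavior will give a weak ratio in unchanged medium and a larger one with replacement, though not necessarily as large as in stripped serum. A response confined to stripped serum means you should work in that medium, and no response anywhere calls for checking ER status and the estradiol stock. Run these three arms before classifying the line, and adopt daily replacement if it improves the ratio.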